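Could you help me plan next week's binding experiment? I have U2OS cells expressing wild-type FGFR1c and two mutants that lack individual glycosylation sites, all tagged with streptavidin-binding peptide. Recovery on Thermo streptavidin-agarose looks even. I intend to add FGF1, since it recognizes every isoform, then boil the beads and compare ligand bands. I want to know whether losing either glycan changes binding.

You could wrongly conclude that neither glycan matters. FGF1 can bind strongly to that resin, adding a shared background that pulls every mutant-to-wild-type ratio toward one. Subtraction will not reliably rescue a signal that is mostly background. Switch to FGF2, despite its greater positive charge.

1. Prepare your three receptor samples and a fourth tube with the same amount of empty resin.
2. Incubate each with 5 µg FGF2 for one hour at 4°C.
3. Wash using lysis buffer containing 0.3% Nonidet P-40, and finish with PBS.
4. Elute in Laemmli buffer and detect both FGF2 and FGFR1.
5. Check that the fourth lane has much less ligand than wild type. This recipe has had little testing, so adjust resin volume and wash number if necessary.
6. Report (sample FGF2 − empty-resin FGF2) / captured FGFR1.

In 500 µL, this dose is about 600 nM, so titrate downward before calling the affinities equal. Check surface expression separately, too, because a glycosylation mutant can bind in lysate yet never reach the plasma membrane.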